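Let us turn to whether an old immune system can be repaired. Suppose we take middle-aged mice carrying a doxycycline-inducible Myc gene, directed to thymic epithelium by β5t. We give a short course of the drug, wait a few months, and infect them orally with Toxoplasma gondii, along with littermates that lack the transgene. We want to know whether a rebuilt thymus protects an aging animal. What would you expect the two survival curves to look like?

Expect a disappointing gap, with much of the transgenic curve falling alongside the controls. Only about a third of these mice regain near-youthful thymic cell numbers. Those survive the acute infection, although they become moribund later. The rest still have an old thymus and die in the acute phase. Your curve has blended the two.

Could a reporter separate them? No, their epithelium is similarly labeled. That makes gross failure of induction unlikely, and the actual cause is unknown.

So you have to measure the organ. Begin with a pilot of uninfected induced mice and littermates given the same doxycycline. Image the upper thymus by ultrasound at 40 MHz and a depth of 6–8 mm. Then count thymic cells and stain for the reporter. About 60% of the epithelium should be labeled, and if small thymi fall well short, troubleshoot induction.

Next, plot volume against cell count. Call a thymus enlarged when it holds more than 1.5 times the aged-control mean. You can start from 100 million cells and 10 mm³, but derive your own thresholds and see how many mice they put in the wrong group.

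Now size the cohort. For ten responders, induce at least thirty, and adjust to your pilot. The one-third figure belongs to two weeks of 2 mg/ml doxycycline in 5% sucrose water at 9–12 months, with testing 3–6 months afterward, so don't assume it for another schedule or colony.

Here is the step that matters most: scan and classify every mouse before you infect it. The parasite shrinks the thymus within days, so necropsy comes too late.

Finally, remember that you did not randomize regrowth, and whatever determines it could also influence survival. Say that in your report, and draw four curves: enlarged transgenics, unenlarged transgenics, treated aged littermates and young controls.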